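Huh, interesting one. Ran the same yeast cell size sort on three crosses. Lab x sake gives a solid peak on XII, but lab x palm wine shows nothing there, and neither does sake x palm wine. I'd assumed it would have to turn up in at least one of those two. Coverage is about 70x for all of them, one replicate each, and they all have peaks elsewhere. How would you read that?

My best bet is that the palm wine allele has an intermediate effect, or that one cross simply missed it. Your logic holds for effect sizes: under additivity, the lab versus sake difference equals the sum of the other two. But a 20 point allele frequency shift could split into two of 10, and at 70x the sampling error is about 6 points per SNP in each pool before smoothing.

- Check for a split or missed effect first. Plot signed allele frequency differences across XII in all three crosses, averaged over 30 to 50 kb. Two small shifts that add up would support a split, while a weaker sort could shrink a full effect in one cross.

- If both are convincingly flat, suspect epistasis, with the locus needing a partner allele combination found only in lab x sake. Swapping the region into each background would test that.

- The original peak could also be a one-off or an artefact. Check depth along XII for aneuploidy or copy number changes, and see whether it sits beside the rDNA, where repeats need masking and array length can itself differ between strains.

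I'd repeat all three sorts twice more from independent cultures with matched gates before building strains. Peaks elsewhere show that the sorts worked, but not that they could detect this particular effect.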